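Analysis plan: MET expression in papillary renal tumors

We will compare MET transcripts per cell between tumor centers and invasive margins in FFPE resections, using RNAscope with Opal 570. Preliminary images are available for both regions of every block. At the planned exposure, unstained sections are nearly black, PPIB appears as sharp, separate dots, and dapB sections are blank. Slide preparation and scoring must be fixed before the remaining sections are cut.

The natural first choice is to follow the standard kit protocol and count the spots directly, and we will do exactly that.

A change would be needed if tissue autofluorescence obscured the dots. We would then insert an alkaline peroxide photobleach after hybridization and AMP1 through AMP3, ahead of any HRP reagent or dye. Assembled amplification trees withstand that treatment well enough for counting, whereas bleaching before the probes bind weakens staining and can make expressing cells look negative. Our unstained sections are dark, however, and the control dots are already distinct. A bleach would offer no benefit and might cost some signal, so it is omitted.

Slides will receive normal pretreatment, including the kit's own peroxide block, followed by hybridization, amplification and detection without interruption. Each batch will include PPIB and dapB controls, and imaging settings will remain constant. We will segment cells from the nuclear counterstain, calculate mean MET spots per cell in each region, and analyze the paired differences between center and margin, with the patient as the unit.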